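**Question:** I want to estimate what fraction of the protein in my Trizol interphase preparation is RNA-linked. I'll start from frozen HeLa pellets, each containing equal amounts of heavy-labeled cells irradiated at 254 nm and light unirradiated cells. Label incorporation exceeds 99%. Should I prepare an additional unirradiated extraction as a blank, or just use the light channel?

**Best answer:** Incomplete labeling is the standard worry, but it's negligible at your incorporation.

You are assigning everything above a blank to one component, which overestimates it if the blank collects less background than the sample. Separately extracted UV experiments have that fault: crosslinked complexes increase the recovery of free protein, which then passes for bound.

However, that requires the two populations to be extracted in different tubes. Yours are already in one pellet, so free heavy and free light protein will be carried along equally.

Use the light channel and skip the extra blank. For each protein, take heavy minus light as the bound intensity. Sum those values and divide by the summed heavy plus light intensities to get your preparation's RNA-linked fraction.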